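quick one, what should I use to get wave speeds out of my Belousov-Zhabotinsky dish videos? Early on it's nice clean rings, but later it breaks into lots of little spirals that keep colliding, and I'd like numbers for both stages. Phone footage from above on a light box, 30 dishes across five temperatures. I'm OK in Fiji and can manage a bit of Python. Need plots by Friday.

Use kymographs in Fiji for both stages.

1. Convert the videos to image sequences with ffmpeg at about one frame per second. Keep the channel with the best contrast (usually blue or green for ferroin) and scale from the dish diameter.
2. For rings, draw a radial line and run Reslice. Each stripe's distance over time is the speed, typically a few mm/min.
3. For spirals, use short lines perpendicular to the fronts, avoiding cores and collisions. If they're too cramped, divide the wavelength by the period at a fixed point.
4. Average five fronts per stage per dish, then plot speed against temperature with dishes as replicates.

Measure at matched times after mixing, since speeds drift as reagents deplete. Allow about a day for all 30.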